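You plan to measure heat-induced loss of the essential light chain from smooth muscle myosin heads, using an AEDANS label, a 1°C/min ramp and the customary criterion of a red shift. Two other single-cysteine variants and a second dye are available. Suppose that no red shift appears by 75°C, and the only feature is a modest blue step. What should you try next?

Model answer: The criterion takes for granted how the product of a separation will look. However, a departing subunit carries its probe along and may enfold it quite effectively, so a successful measurement can have an unexpected sign.

On skeletal myosin's essential light chain, AEDANS can shift from about 491 nm bound to 486 nm free, and the blue step probably accompanies release as the regulatory domain melts. The smooth muscle chain may behave likewise, though that needs checking. Switching dyes or sites now could discard a working assay.

Next, record unheated spectra of the existing labelled chain, alone and in heads, and run the lone chain through the same ramp, following I450/I535. Should the spectra match, release alone cannot produce the step. Should the free chain be bluer, with no thermal step, keep the label and treat the blue step as probable release.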